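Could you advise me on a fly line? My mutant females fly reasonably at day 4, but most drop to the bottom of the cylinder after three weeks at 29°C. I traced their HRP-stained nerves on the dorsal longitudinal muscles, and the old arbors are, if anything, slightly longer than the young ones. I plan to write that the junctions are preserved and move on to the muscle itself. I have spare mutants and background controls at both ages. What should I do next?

Your only evidence of preservation is a membrane stain. In aging poor fliers, HRP-labeled arbors often persist or lengthen while their synapses deteriorate, so hold that sentence. Stain the spare flies for HRP, Synapsin and dPak, and image matching volumes. Pick out boutons using HRP alone, then calculate the percentage positive for each marker, keeping thresholds fixed from young controls. Test whether those percentages drop more with age in the mutant than in its background. A steeper drop supports defective synaptic maintenance despite the longer branches, although it would not establish why the flies fall.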